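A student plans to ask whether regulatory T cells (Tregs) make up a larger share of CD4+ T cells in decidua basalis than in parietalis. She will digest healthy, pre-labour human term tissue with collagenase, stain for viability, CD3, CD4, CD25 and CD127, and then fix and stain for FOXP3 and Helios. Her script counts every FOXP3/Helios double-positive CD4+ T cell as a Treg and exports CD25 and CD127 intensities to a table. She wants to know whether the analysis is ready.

Question 1. Under what circumstances does CD127 cause Tregs to be missed in this tissue?

Answer. It does so when a cell must be CD127-low to qualify. Some Tregs in collagenase-digested human term decidua express CD127, so the CD25-high CD127-low definition used for blood excludes any beyond its threshold. This chiefly affects live sorting, which relies on surface markers because FOXP3 and Helios staining needs fixed cells. For such a sort, one can start with CD25-high CD26-low Tregs and CD25-low/intermediate conventional cells. Since not all labs see the same results, one would compare the two Treg gates in local tissue for purity and recovery of double-positive cells.

Question 2. What would happen to a CD127-positive Treg in the student's analysis, and which detail determines that?

Answer. It would be counted. Her samples are fixed, and her script identifies Tregs directly by their two transcription factors. CD127 is recorded, but no gate depends on it, so a double-positive cell enters the total whether its CD127 signal is dim or bright. Adding CD26 would rescue nothing, because nothing has been removed on CD127. Adding a CD127-low requirement to tidy up the population would introduce the very loss that her design avoids.

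Question 3. How should she get from the acquired events to her comparison?

Answer. She should select single cells that were viable before fixation, then gate CD3-positive CD4-positive cells. Within these, she should set the FOXP3 and Helios boundaries with her usual controls and count the cells positive for both. Treg frequency is that count divided by the CD4+ T cell count, multiplied by 100. She should calculate it for each site and compare basalis with parietalis within each donor, keeping CD127 intensity as a description of the counted cells. She can run the script as written.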